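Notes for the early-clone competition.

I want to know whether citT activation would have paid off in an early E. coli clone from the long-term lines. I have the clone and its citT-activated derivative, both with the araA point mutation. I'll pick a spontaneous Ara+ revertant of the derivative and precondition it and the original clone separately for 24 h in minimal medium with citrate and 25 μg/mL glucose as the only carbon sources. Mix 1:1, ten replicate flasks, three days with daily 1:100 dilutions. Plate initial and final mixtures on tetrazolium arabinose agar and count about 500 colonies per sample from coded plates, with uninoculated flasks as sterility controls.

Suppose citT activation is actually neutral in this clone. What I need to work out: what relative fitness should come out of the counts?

Your plates report arabinose use, with Ara− colonies red and Ara+ colonies pale. They report citT only through its linkage to that marker, so any other fitness difference in the revertant would be credited to citT.

The first candidate is the marker itself. There is no arabinose in the competition medium, so restoring araA offers no extra food, and this marker is effectively neutral in the standard glucose-limited conditions you are using. Arabinose matters only on the plates, where both types form colonies on the rich base. Citrate use shouldn't alter that colour distinction, and any constant difference in plating efficiency largely cancels between the initial and final ratios.

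The second candidate is a secondary mutation picked up with the reversion. All ten flasks would share it, so it could look like a reproducible effect. However, an early, non-mutator clone acquires roughly one mutation per genome per thousand generations, and isolating a revertant takes only tens of generations. That gives roughly a few percent chance of any extra mutation, and a smaller chance of one shifting fitness by a detectable 1%. A marker swap would be a sensible check on a small apparent effect, but there is no reason to expect one.

With citT neutral, both strains should grow about a millionfold over the three cycles, and their ratio should stay where it started. Counting 500 colonies at each end gives an uncertainty of about 0.13 in the change in log ratio. Against about 13.8 natural-log units of growth, that is roughly 0.01 in fitness per flask.

You should get a relative fitness of about 1.00, with most flasks between 0.98 and 1.02. The ten-flask mean should have a standard error of roughly 0.003 from counting alone, somewhat more in practice, and the plates should stay near half red and half pale.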